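To find compounds that make insulin-producing cells divide, researchers dose purified rat cells in serum-free dishes. Glucocorticoids work if started within three days. Wait nearly a week and the cells, though alive, can ignore them, so an active drug looks inert. Nobody knows why.

Microbiologists meet something similar when asking whether blood serum kills a probiotic E. coli. A strain raised in rich broth may die, yet flourish in that serum if raised in minimal medium. This too is unexplained. The shared pattern is that life before the assay helps set its answer.

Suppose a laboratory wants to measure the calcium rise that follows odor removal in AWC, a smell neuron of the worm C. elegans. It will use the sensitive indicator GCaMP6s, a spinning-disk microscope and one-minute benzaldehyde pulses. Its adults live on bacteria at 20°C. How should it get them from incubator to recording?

That journey sets both things that mattered above, waiting time and nourishment, and their effects may linger under the microscope. The direction has to be learned from worms, however. Waiting spoils the rat cells' response, whereas waiting without food can be what permits this one.

With the older indicator GCaMP3, adults taken straight from food can show essentially no rise, making a sound setup appear broken. The reason is unknown, not every laboratory finds the same, and a better indicator might reveal a small signal.

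The laboratory should therefore compare freshly fed worms with separate batches kept on food-free plates for 15, 30, 60 and 120 minutes, at least ten apiece. It should also record without odor, since prolonged hunger may increase spontaneous activity. The shortest wait giving dependable responses, including time in the apparatus, then belongs in the protocol.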